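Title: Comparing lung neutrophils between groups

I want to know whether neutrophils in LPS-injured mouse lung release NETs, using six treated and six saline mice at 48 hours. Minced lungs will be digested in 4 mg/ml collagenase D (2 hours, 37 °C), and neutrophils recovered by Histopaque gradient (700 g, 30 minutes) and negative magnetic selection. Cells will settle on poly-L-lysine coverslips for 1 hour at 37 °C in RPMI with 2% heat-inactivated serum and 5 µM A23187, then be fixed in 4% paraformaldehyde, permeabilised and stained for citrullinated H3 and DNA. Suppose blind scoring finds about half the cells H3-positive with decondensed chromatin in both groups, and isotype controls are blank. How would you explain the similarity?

I first ask what this coverslip assay was built for. It is normally applied to resting blood or marrow neutrophils to see whether they can make NETs when provoked. Reading it as a record of events in the lung assumes that nothing after harvest creates the signal.

Here, both groups receive 5 µM A23187. This calcium ionophore directly drives PAD4 activation, histone citrullination and chromatin decondensation, bypassing the signals that LPS injury would supply. An hour can plausibly make half the cells positive, including those from healthy mice. Blank isotypes argue against nonspecific staining, but cannot tell me when the citrullination happened.

Could two hours of collagenase, followed by the gradient and sorting, activate the cells too? It could prime them and raise the background, but I would not expect it alone to produce so many positives, and the ionophore is a sufficient explanation. Isolation also assumes intact cells of normal density. Neutrophils that already released NETs in the lung will tend to be lost, further erasing any original difference.

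I would attribute the similarity mainly to A23187 inducing the response in both groups. It shows that recovered neutrophils respond similarly to a strong stimulus, and leaves NET release in the injured lung unanswered. I would omit ionophore from the test coverslips, keep it as a positive control, and fix an aliquot immediately after isolation. For the actual question, I would stain promptly fixed lung sections for extracellular DNA with citrullinated H3 and myeloperoxidase, supported by myeloperoxidase-DNA complexes in lavage fluid.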